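How much can I leave out before binding stops? Today I read about gephyrin, a synaptic scaffold. Its purified trimers form no complex with collybistin that survives a sizing column. Larger gephyrin assemblies do, and brain lipids rescue the trimers, probably by allowing a necessary contact between gephyrin molecules.

I also read about antibody fragments that recognise a receptor on cells only with a drug bound, possibly because they grip both. A drug-free screen rejects them. In both stories, the right partners are present but their supporting company isn't.

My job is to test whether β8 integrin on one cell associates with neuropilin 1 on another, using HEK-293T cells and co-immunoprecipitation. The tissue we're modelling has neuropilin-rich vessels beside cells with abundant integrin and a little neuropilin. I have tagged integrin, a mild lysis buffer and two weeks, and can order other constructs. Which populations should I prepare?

My instinct is one protein per population, but that makes the dish simpler than the tissue, and could remove a contact that binding relies on. My integrin-only cells would be the bare trimers or the empty receptor. That little bit of neuropilin would be the lipid or drug. I'd get a repeatable blank and wrongly rule out association between cells.

The evidence for this pair is qualitative, but it says that the integrin's cell must also be given neuropilin before capture from a neighbour shows up. My case has an extra difficulty, since helper and prey would look identical on a blot.

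I'll therefore prepare integrin cells with and without human neuropilin, and mix each with mouse-neuropilin cells a day after transfection. After two more days I'll precipitate the integrin and probe specifically for the mouse protein, which must never be transfected into bait cells. I'll believe the band if it beats empty-vector neighbours and lysates pooled after separate growth, and vanishes without bait.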